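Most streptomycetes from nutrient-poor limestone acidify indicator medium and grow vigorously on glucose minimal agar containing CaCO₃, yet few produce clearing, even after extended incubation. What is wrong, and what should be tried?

The likeliest problem is the glucose, and I would omit it first. On minimal agar it can suppress clearing by streptomycetes from nutrient-poor rock despite vigorous growth, hiding most dissolvers. The mechanism is unknown. Acidifying an indicator medium is also a much easier test, because a trace of acid changes a weakly buffered dye, whereas clearing 2 g/l CaCO₃ takes roughly 20 to 40 mmol of acid equivalents per litre. The two media may also support quite different metabolism.

The next suspect is nitrogen. Ammonia released from asparagine or peptone, or the uptake of nitrate, raises pH and can reprecipitate carbonate. Streptomycetes can also consume acids they excreted earlier, so longer incubation need not help. Finally, dissolution may be hidden by too much chalk or by calcium precipitating as phosphate or oxalate.

Retest every strain on the same base with and without glucose, since a few may need sugar. To separate the other causes, use about eight strains including a known positive. Cross 0, 0.1, 1 and 10 g/l glucose with the present nitrogen source and with 0.5 g/l ammonium sulfate. Hundredth-strength nutrient broth solidified with agar is another option, but add 2 g/l glucose. On that base sugar promotes clearing, probably because its acid offsets ammonia. Use 1 to 2 g/l fine CaCO₃ in a thin layer and keep phosphate below about 0.5 mM, with the original recipe and uninoculated plates alongside. Read weekly for four weeks, and scrape off growth at the end, since clearing may lie only beneath it. Halos that appear as glucose falls implicate carbon supply. Halos only with ammonium implicate nitrogen, although ammonium uptake itself generates acid and may say little about activity on the rock. Improvement across all the new plates points to phosphate or chalk loading.

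If the plates stay opaque, measure dissolved calcium and pH over time in lean liquid medium with limestone chips, against sterile controls, and inspect the chips by SEM for etching and secondary crystals. Calcium oxalate survives dilute acetic acid, whereas carbonate dissolves. Until then, score the strains as showing no clearing on that medium.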